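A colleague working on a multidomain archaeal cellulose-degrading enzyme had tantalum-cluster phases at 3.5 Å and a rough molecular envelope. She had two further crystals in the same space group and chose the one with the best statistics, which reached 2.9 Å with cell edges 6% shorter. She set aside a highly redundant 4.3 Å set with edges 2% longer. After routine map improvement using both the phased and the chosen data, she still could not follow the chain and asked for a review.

The choice of partner is the first thing to revisit. A contraction of 6% may have rearranged the domains, in which case averaging under one operator mixes unlike density, however good the data. She should repeat the averaging with the discarded 4.3 Å set, whose cell is much closer, starting from a near-identity operator. If connectivity improves, she should extract each domain's density and place it independently in the 2.9 Å crystal by molecular replacement. Domain motion remains a hypothesis, which comparing those placements will test.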